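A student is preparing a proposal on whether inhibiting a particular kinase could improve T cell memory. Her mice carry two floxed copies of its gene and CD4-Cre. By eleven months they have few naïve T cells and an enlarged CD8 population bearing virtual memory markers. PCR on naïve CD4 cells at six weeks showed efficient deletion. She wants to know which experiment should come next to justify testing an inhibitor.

**1. Deletion was measured in young naïve CD4 cells, but the proposal rests on old CD44-high CD8 cells. Why does that matter?**

When mutants dwindle, rare cells that escaped Cre can expand into the vacancy and acquire CD44 and virtual memory markers. Her enlarged population may therefore still make the kinase.

**2. What should she do first?**

She should test sorted naïve, CD62L−CD44+ and CD62L+CD44+ cells for floxed and deleted alleles by PCR. Both lineages and both ages are needed, since replacement can occur early without altering CD44-high frequencies. Mixed bands call for qPCR of the floxed exon, normalized to an unaffected locus and Cre-negative floxed cells. With r = 2^(−ΔΔCt), the share of cells retaining a copy lies between r and min(2r, 1).

**3. How does the answer affect the proposal?**

Retention means that mutants failed to persist or compete, which gives no support for improving memory by inhibition. Complete deletion leaves altered differentiation or homeostatic expansion plausible. To examine true memory, she should delete inducibly after a primary response.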